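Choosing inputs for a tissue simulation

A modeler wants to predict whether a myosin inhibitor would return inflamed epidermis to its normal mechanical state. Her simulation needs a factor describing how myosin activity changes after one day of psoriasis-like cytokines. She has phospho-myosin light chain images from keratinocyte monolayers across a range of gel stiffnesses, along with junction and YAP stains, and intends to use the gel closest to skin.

Such images come from cells that all grip matrix, an attachment that suprabasal cells lack. Cytokines raise monolayer phospho-myosin across stiffnesses yet can lower it in stratified epidermis, so any gel could give the simulation the wrong sign. The inhibitor might then deepen a deficit. Shared junction damage and nuclear YAP do not validate the input.

Derive the factor from reconstructed epidermis instead, as treated divided by control intensity after background subtraction. Use independent cultures, because evidence for the decrease is narrow, and measure force separately before trusting mechanical predictions.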